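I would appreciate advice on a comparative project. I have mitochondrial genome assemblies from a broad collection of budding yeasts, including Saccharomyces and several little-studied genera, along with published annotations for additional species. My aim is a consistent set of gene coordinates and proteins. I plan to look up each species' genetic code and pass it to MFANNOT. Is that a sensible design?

Use table 4 for every MFANNOT run, and bring in each species' code only at translation. Under your design, genomes run with table 3 would be allowed to start genes at AUA. Because AUA abounds in AT-rich flanking DNA, those species would acquire false N-terminal extensions that could pass for a lineage trait.

Once `-g 4` has supplied the boundaries, determine how each species reads CUN, using Codetta or conserved alignment positions for unfamiliar ones. Where it means leucine, table 4 applies and you can retain the program's proteins. Where it means threonine, as in Saccharomyces, assemble the coding sequences from their exons, translate them with table 3, and update the table in the records.

Hold the published annotations to the same rule before merging them. In alignments, an overhang beginning at AUA before the conserved methionine is the warning sign. Prefer AUG unless there is direct evidence for another start.

Table 3 is only approximate for the many yeasts that apparently retain isoleucine at AUA, so consider a custom table for them. Inference can also miss rare codons and further reassignments, as in Eremothecium.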